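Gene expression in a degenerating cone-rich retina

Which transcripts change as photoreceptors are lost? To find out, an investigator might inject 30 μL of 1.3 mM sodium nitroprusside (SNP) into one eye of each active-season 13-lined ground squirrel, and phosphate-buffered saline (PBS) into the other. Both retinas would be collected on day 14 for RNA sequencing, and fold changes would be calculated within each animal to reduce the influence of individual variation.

A fold change is only as informative as its denominator. After this treatment, approximately half of the PBS-injected retinas are themselves damaged, at severities reaching that of the SNP side. The mechanism linking the two eyes has yet to be worked out. A transcript that responds to injury in both retinas will show a reduced fold change, or none, and deeper sequencing cannot recover the missing contrast.

The design must therefore be settled before any tissue is taken. Randomize additional squirrels to PBS alone, and collect their retinas on the same schedule. Image every eye by optical coherence tomography before injection and again just before collection. At several registered positions, measure outer retinal thinning and lesion extent against that eye's own starting state, since the degeneration is patchy.

Keep three sample classes in the analysis: SNP-injected retinas, their fellows, and retinas from vehicle-only animals. Account for samples that share an animal, and relate expression to each eye's measured damage. Calculate fold changes for both the treated and the fellow retinas with the vehicle-only animals as the denominator.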